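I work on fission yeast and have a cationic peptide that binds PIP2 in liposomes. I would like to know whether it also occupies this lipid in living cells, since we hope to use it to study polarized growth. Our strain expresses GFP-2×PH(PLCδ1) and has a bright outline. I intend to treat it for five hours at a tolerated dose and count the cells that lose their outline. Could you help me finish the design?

Add a strain whose PIP2 is already partly lowered. At normal levels, this reporter can stay on the membrane for hours despite an active binder, probably because it holds the lipid more tightly. Unchanged outlines would tell you little.

Express myristoylated PI3K p110α, which converts PIP2 to PIP3, from a regulated fission yeast promoter such as nmt41. Tune expression until untreated cells show intermediate labeling. This calibration matters most, because severe depletion, as expected from CAAX-anchored p110α, leaves little to displace.

Image active and kinase-dead strains with and without peptide, scoring over 100 cells per group in at least three experiments. For each strain, subtract the treated percentage of outlined cells from the untreated percentage. Sequestration predicts a larger drop with active enzyme.

Then test growth without the reporter, using soluble p110α at a level harmless alone. The peptide should inhibit these cells more than kinase-dead controls.

This approach rests on neomycin in budding yeast, so pilot it in your species. Measure total PIP2 as well, since depletion could give the same pattern.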